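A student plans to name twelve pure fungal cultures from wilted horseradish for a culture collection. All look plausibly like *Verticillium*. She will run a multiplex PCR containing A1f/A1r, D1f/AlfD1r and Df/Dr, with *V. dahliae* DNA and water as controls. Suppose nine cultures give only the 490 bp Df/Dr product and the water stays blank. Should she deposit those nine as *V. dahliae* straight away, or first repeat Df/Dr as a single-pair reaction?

**1. Which option establishes the name?**

Neither does. With pure-culture DNA, Df/Dr can give the same 490 bp band from *Gibellulopsis nigrescens*, so appearance and PCR can agree on the wrong name. The multiplex is a workable test for *V. longisporum* A1/D1, but it does not exclude *Gibellulopsis*, and running Df/Dr alone leaves the same ambiguity. The problem is known from one laboratory using the published cycling protocol and may disappear under other conditions. Whether it reflects cross-priming or trace contamination is unknown.

**2. What should she do before depositing?**

She should add known *G. nigrescens* DNA to her controls, then amplify each candidate's ITS with ITS1/ITS4. Each 20 µL reaction contains 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. After Sanger sequencing, and repeating any unusable reads, she should align with trusted references, trim to equal length and build a tree rooted on *G. nigrescens* NR_149327. This separates the genera. Copying the top BLAST hit is no substitute, because it can label *V. dahliae* as *V. longisporum*.

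**3. Can she rely on the screen for later batches?**

She can find out by testing fresh DNA from two or three authenticated *G. nigrescens* isolates, at her highest routine template amount and tenfold diluted, beside *V. dahliae*, extraction blanks and no-template controls. Any unexpected band should be sequenced. A *V. dahliae* sequence suggests contamination and calls for decontaminating, repurifying and re-extracting. A *Gibellulopsis* sequence shows cross-priming, for which higher stringency is the first thing to try.

While any of those isolates amplifies, every positive unknown needs ITS. If only *V. dahliae* amplifies, she can keep the screen and sequence just the isolates that are atypical or whose names will be published, deposited or acted on. These nine are going into a collection, so she should sequence them all either way.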